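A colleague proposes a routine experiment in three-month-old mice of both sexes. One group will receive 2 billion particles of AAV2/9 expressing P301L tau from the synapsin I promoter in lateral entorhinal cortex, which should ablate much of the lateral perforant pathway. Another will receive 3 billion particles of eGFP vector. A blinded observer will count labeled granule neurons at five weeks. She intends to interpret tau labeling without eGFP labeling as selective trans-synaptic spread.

Add a third group that receives 2 billion particles each of the tau and eGFP vectors in a single injection, and examine it at five weeks with the others. This matters more than any other change.

The proposed control asks only whether eGFP leaves intact axons. It does not, even at the higher dose. When tau destroys this pathway, however, co-injected eGFP appears in scattered granule neurons. The two-group design would thus make tau look selective when it has not been fairly compared. Vector released by dying terminals is the probable source, with uptake of leaked protein still an alternative. Keep the eGFP-only mice, since they test whether injection and vector do harm.

Next, quantify surviving entorhinal neurons and terminal loss beside the granule cell counts. If a treatment is added later and preserves the pathway, fewer labeled cells will not demonstrate blocked propagation.

Should she move to another system, she should compare reporter plus test vector against reporter plus harmless vector, with equal reporter dose and total particles and the same capsid, promoter and timing. Reporter appearing downstream chiefly with degeneration indicates a nonspecific route of undetermined mechanism. Similar labeling in both groups suggests injection spillover or transfer from intact axons. Specific propagation is unproven in both cases. Even labeling by the test protein alone needs follow-up, since the reporter could fade sooner or be harder to see.

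Finally, before naming a mechanism or changing models, she should run in situ hybridization for transgene RNA on labeled target neurons. Finding it points to vector transfer, which a vector-free model would avoid. Finding none favors protein uptake, as long as weakly transduced neurons give a signal. That uptake could be nonspecific, so a vector-free model that degenerates needs its own bystander protein.

I support the plan with the third group. If eGFP reaches granule neurons, she should report that they contain tau and omit the claim of selective spread.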